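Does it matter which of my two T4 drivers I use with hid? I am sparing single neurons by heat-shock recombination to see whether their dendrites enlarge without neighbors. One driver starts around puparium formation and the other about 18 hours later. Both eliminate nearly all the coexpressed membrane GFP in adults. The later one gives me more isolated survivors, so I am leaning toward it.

Yes, because removal can take days. Your later driver may leave about half the membrane signal two days after onset, so growing dendrites could still touch neighbors and overgrow less.

That figure rests on few brains, so image both lines at 36, 54 and 72 hours after puparium formation. In matched regions and depths, calculate R = mean GFP / mean neuropil counterstain, then loss = 1 − mean R(ablated) / mean R(stage-matched controls). Choose the driver with the greatest loss during that growth window, provided layers and inputs stay intact. Adult loss cannot make this choice for you.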